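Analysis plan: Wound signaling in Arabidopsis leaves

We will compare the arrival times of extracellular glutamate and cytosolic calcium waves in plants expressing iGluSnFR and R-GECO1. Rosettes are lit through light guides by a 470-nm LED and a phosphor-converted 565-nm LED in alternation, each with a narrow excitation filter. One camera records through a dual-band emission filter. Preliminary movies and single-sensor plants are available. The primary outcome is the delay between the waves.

The critical detail is the phosphor-converted LED paired with dual-band detection. Such LEDs give off additional light around 425 nm, where narrow filters may no longer block. iGluSnFR could therefore fluoresce during the calcium frames and make the waves seem more synchronous. Subtracting red from green alone would leave this error in place.

Optical validation will precede all timing analysis. We will overlay each LED's entire spectrum on its filter's transmission curve, noting that our light guides provide no dichroic rejection. We will add a 450-nm longpass to the 565-nm path and image iGluSnFR-only plants with and without it. Because leaves autofluoresce, plants without sensors will provide the background for each condition. A fall in sensor signal exceeding ordinary transmission loss will count as leakage, and affected movies will be replaced. The magnitude cannot be assumed beforehand.

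Calibration will follow with the longpass in place. Purified green protein, red protein and buffer will be imaged over a range of powers and exposures. We define E = power × exposure and R = E(off-peak)/E(on-peak). At each R, regressing a protein's blank-subtracted off-peak fluorescence on its on-peak fluorescence gives the slope C. We will read both coefficients at our acquisition settings. We expect little remaining green signal in red frames, but a larger reverse contribution, since blue light excites R-GECO1 itself.

Correction will use F470(corrected) = F470 − C(red) × F565, ahead of ΔF/F. It adds noise and does not model absorption in tissue, so it will be omitted if contamination is slight compared with the green signal.

Delays will then be estimated across several values of C. A negative zero-lag dip in the cross-correlation will flag possible overcorrection. We will not select C to erase correlation, because the waves may truly coincide. Ambiguous findings will be checked with a glutamate-insensitive green sensor.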